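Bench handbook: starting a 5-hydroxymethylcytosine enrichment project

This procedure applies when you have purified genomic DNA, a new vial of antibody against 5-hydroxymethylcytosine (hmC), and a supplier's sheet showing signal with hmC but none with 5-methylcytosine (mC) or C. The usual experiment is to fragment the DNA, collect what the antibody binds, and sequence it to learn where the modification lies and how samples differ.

A double-stranded CpG holds two cytosines, and both can influence an antibody. A reagent may recognize hmC/mC and hmC/hmC but scarcely touch hmC/C or mC/mC. Neither the number of hmC bases nor the supplier's cross-reactivity test predicts that pattern. It has been established only for one polyclonal with short probes, so measure it for each lot and sequence context.

1. Obtain single-CpG probes in hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C forms. Keep everything else identical so that differences trace to that site.
2. Anneal with the unlabelled strand in excess, because unpaired labelled DNA can produce a misleading shift.
3. Add a single-stranded hmC control. It distinguishes an inactive antibody from one that cannot bind duplexes.
4. Mix about 0.75 nM probe with polyclonal diluted 1:100 and 1:200. Supply a few micromolar unrelated duplex to absorb nonspecific binding. Incubate at 4°C overnight and use a cold native gel to preserve complexes.
5. Vary the antibody concentration and plot shifted/(shifted + free), since a poor target can stay unbound even at the top of the range.
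6. Give most attention to hmC/mC against hmC/C. Their hmC content is equal, so separation between the curves, without appreciable mC/mC binding, shows partner dependence. Native enrichment would probably undercount the weaker form.
7. For a general hmC map, denature before precipitating and run IgG for background. This eliminates the partner effect along with all pairing information.
8. For hmC/mC specifically, use the MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N, because the antibody cannot isolate one pairing. The domain's preference over abundant mC/mC is only about tenfold, so also capture DNA treated with T4 β-glucosyltransferase, which blocks binding to hmC/mC. Regard peaks that survive treatment as possible background.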